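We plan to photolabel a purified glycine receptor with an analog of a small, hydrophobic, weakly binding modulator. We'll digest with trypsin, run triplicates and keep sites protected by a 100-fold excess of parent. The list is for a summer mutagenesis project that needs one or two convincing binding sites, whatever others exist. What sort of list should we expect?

A strict entry requirement tends to exclude real but atypical candidates, and it does harm when the survivors are taken for the whole set. With photolabels, a genuine site can persist through that much competitor, perhaps owing to tighter probe binding or shared occupancy. For a full map, you would leave such sites unresolved and weigh saturation, structure and function.

Your project needs only a couple of confident hits, which is just where a protection filter is reasonable. Expect a short, possibly incomplete list with good evidence of parent binding. Run the triplicates as planned, take the most reproducibly protected sites, and proceed to your usual docking and mutagenesis.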